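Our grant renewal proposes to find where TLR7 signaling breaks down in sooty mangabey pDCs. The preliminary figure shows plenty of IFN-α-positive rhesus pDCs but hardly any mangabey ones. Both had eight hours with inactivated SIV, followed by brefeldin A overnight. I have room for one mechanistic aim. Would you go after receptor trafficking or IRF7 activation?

Establish that signaling fails before choosing either. Mangabey IFN-α induction is vigorous at 2 hours and declines earlier than in rhesus, so your cells may have secreted their interferon before you trapped it. Redo the figure with 10 µg/mL brefeldin A at 2 hours in both species, harvesting at 18. Use blood immediately, since holding it may suppress mangabey responses. Timing may not explain the whole gap, so include 4- and 8-hour blocks and an unblocked mRNA time course. If early blocking restores staining, write the aim about why the response ends sooner.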